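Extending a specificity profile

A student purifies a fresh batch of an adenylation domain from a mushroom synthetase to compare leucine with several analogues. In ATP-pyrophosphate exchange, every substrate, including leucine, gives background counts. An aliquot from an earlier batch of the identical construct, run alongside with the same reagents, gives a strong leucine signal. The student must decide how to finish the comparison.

The new preparation is the proper suspect. Silence can mislead when a domain adenylates its substrate but scarcely reverses the reaction, and a domain that has never shown exchange therefore deserves a hydroxylamine trapping screen. Here, however, the earlier batch demonstrates that this very protein exchanges under these conditions, and that the panel contains a substrate. Trapping is unnecessary. Check the new batch for concentration, degradation and aggregation, purify it again if needed, and repeat the exchange assay. Express each background-corrected signal as a percentage of the largest.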